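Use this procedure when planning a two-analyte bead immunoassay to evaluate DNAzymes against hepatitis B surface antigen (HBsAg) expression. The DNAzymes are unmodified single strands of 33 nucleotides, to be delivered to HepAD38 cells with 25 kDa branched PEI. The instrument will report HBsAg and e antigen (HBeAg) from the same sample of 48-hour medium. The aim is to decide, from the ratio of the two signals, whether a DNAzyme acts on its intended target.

Each antigen signal reflects both the DNAzyme's sequence and the complex that delivers it. In HepAD38 cells, branched PEI bound to unmodified, non-targeting DNA of 30–40 nucleotides roughly halves measured HBsAg and spares HBeAg. The ratio can therefore fall without any RNA being cut.

1. Substitute X-tremeGENE 9 or One-step DNA Transfecter for PEI. This is the main safeguard, since both deliver short single strands without depressing HBsAg in this line.

2. Include an unmodified, non-targeting 33-nucleotide strand at the working dose and carrier ratio. Carrier-only, DNA-only and plasmid controls cannot expose an effect that requires carrier and short DNA together.

3. Compare that control with carrier alone at 48 hours. Lower HBsAg means that your bead readout includes a sequence-independent component.

4. Where PEI has to stay, try its matched non-targeting complex first as the reference, and use step 3 to see how much signal it costs.

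5. Examine each analyte separately, because steady HBeAg does not demonstrate targeting. Score each DNAzyme by its HBsAg relative to the non-targeting wells.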